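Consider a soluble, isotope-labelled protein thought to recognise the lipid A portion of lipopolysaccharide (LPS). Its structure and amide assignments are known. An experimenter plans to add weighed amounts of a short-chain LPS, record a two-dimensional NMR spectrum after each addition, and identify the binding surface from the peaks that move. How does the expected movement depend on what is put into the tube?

The short-chain, or rough, LPS lacks O-antigen and disperses poorly, so the amount weighed out may greatly exceed the amount available.

Let [L] be free, accessible ligand. From Kd = [P][L]/[PL], the bound fraction is f = [L]/(Kd + [L]). Fast exchange averages the free and bound peak positions, giving Δδ = fΔδmax. If solubility holds [L] far below Kd, Δδ stays near zero however many equivalents are added.

The experimenter should therefore choose smooth LPS, which retains lipid A while its O-antigen improves dispersal. Because it still aggregates, [L] remains unknown, and total concentration cannot yield Kd.

Aggregation has a second consequence. Protein bound to a large particle tumbles slowly, which broadens its lines. This probably explains why some domains vanish at 0.2–0.5 mg/mL. Hence, begin at 0.1 mg/mL in matched, detergent-free buffer, and advance to about 0.8 mg/mL only while intensities stay near their LPS-free values. Expect no plateau, and map residues whose √(ΔδH² + (0.14ΔδN)²) exceeds twice the standard deviation of the shifts.

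The dispersal advantage is unquantified and the evidence narrow, so confirm that these residues form a patch.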